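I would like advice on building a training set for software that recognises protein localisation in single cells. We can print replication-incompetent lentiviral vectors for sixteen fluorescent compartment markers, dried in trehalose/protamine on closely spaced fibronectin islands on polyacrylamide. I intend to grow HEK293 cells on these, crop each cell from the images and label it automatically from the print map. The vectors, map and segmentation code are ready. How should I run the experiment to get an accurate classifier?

Most people would begin by rinsing the array, seeding it and washing off unattached cells, expecting cleaner images and labels. Those washes can actually increase the number of cells expressing a neighbour's construct. Because your labels come from position, each such cell becomes a mislabelled example in both training and testing. Undisturbed vector appears to stay largely where you printed it, while rinsing may shift it or the loosely attached cells that have picked it up. Good labels therefore start at seeding.

1. Design the map with duplicate islands for each marker and interspersed islands without vector. Make neighbours easy to tell apart, for example by placing a nuclear marker beside a membrane marker.
2. Put the dishes on ice after printing and seed within the day. Avoid freezing them, which substantially lowers transduction.
3. Add the cell suspension gently, in complete medium, directly to the dry array. Aim for about 40% confluence.
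4. Give the cells 30 undisturbed minutes at room temperature.
5. Transfer the dish smoothly to 37 °C and 5% CO₂ in the medium it already holds. Unattached cells can stay, since the background repels them.
6. Collect images after two to three days, before the cells pile up. Exchanging medium at this stage is fine.
7. Before exporting crops, calculate the fluorescent fraction of all cells on the islands without vector. If it is high, review liquid handling and overgrowth, and repeat the dish before training on it.
8. Exclude non-expressing cells, assign labels from the map, and inspect crops for the occasional cell that has relocated.
9. Train on some dishes and test on others, checking a sample of the test labels by eye.

Omitting the washes is a starting default with only qualitative support, for HEK293 on this surface. If you extend the training set to another cell line, buffer or substrate, compare rinsed and unrinsed dishes from one printing using the fraction in step 7.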